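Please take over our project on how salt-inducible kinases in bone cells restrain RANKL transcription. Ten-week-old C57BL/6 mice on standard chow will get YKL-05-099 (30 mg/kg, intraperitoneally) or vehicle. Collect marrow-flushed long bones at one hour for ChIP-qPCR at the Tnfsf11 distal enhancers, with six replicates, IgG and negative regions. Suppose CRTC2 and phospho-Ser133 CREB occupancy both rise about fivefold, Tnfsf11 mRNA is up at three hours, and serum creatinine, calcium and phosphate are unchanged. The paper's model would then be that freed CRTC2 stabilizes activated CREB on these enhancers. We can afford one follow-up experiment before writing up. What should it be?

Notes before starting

The CRTC2 result follows directly from the drug: inhibit SIKs, and CRTC2 loses phosphorylation, leaves 14-3-3 and enters the nucleus. The phospho-CREB result needs more thought, because SIK inhibition acts downstream of PKA and has no obvious reason to raise Ser133 phosphorylation. CRTC2 contacts the CREB bZIP domain and DNA, so it could hold more already phosphorylated CREB there. But that antibody cannot distinguish more bound CREB from more phosphorylation of CREB that was bound all along.

Could the mouse be supplying a second signal? Kidney injury or a sustained mineral disturbance driving PTH looks unlikely with normal creatinine, calcium and phosphate. Those values don't exclude a brief PTH pulse or a drug-induced sympathetic response, though, and vehicle only controls for the injection. Either would activate PKA in bone and could produce all three findings without any stabilization. Measuring PTH would address just one route and leave our mechanism untested.

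I'm less worried about cell composition, since an hour is too short to change flushed bone fivefold. Nonspecific pulldown is reasonably covered by IgG and negative regions. Repeating the ChIP genome-wide would just extend the same ambiguity to more sites. What I lack is evidence that total CREB occupancy rises and that CRTC2 is needed for it. Cultured bone cells let me ask both with systemic hormone responses removed.

I'll run one experiment in differentiated Ocy454 cells, crossing YKL-05-099 or vehicle with CRTC2 depletion or control. At one hour I'll ChIP total CREB, phospho-CREB and CRTC2, and blot matched lysates for depletion and Ser133 phosphorylation. A CRTC2-dependent gain in total CREB binding with unchanged bulk phosphorylation would support the model. More phospho-CREB over constant total occupancy would mean phosphorylation instead, while CRTC2 recruitment alone would point toward a systemic contribution in the mice. CRTC3 could mask a depletion effect, so I'll include a double-depletion arm. I'm unsure the model will survive, but fairly confident this is the best test we can afford.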